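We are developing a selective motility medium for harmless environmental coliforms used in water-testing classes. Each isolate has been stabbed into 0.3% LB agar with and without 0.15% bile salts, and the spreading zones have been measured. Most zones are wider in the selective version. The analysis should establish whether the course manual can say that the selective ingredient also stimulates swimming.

We will not infer stimulation from zone width, because even 0.1% bile salts can make 0.3% agar softer and potentially easier to cross. As evidence is sparse, we will check our batch by timed bead sinking.

Each isolate will be grown with and without bile, gently washed, immediately inoculated into identical bile-free plates and read early. This removes the gel difference but could overlook a short-lived response. Any claim about swimming will therefore rest mainly on speed and motile fraction filmed in broth, with bile still present in the treated cultures.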